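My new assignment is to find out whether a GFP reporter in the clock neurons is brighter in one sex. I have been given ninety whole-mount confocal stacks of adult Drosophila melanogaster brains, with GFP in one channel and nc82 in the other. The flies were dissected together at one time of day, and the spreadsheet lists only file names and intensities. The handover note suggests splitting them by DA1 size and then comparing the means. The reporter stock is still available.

My comparison depends on the sex labels. If DA1 miscalls about 15% of each sex, a real brightness difference could shrink by nearly a third. The male-enlarged protocerebral regions are far better evidence. They are about 40% bigger in males, which puts the sexes roughly six standard deviations apart. Ideal accuracy at separation d is Φ(d/2), with Φ the standard normal cumulative distribution, so that means over 99%. I can see these regions without registration.

1. I will dissect flies of known sex from the stock, making separate learning and test sets. For even staining, they need two to three days at 4°C in primary antibody and the same in secondary.
2. Comparing single slices at matched depths, I will learn the ring surrounding the mushroom body peduncle and then the arch above the central complex. Males have a wider ring and a thicker arch.
3. Next I will inspect the lateral junction, where those two meet, and the pars intercerebralis region on the dorsal midline. Both are larger in males.
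4. I will treat a large DA1 and large medial gamma lobe tips as support only. Female-enlarged regions are subtler and less consistent, so they get little weight.
5. I will score the test set blind, since the near-perfect visual accuracy rests on one laboratory's experience. More than an occasional miss means rechecking landmarks, dorsal tears and antibody penetration.
6. I will classify the ninety stacks with GFP and the spreadsheet hidden, leaving damaged or poorly stained brains unassigned.
7. With the labels fixed, I will compare intensity using one value per brain, and report the difference, its confidence interval and the number unassigned.

I also need to confirm that the stock carries nothing affecting transformer or fruitless. These features reflect sexual differentiation, so such changes can make a chromosomal female look male.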